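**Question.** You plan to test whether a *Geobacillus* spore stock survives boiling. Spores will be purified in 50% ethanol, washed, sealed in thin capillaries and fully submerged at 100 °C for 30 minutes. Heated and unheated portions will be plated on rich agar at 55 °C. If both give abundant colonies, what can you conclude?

**Model answer.** Spores escaping the heat on a cool tube wall would be the common objection, but submerged capillaries exclude this.

A subtler issue is that heated material can seem whole while lacking a sensitive activity, since its parts differ in tolerance. Cold can do likewise, as when freezing inexplicably inactivates the enzyme catechol 1,2-dioxygenase. Indeed, although ethanol or heat alone activates these spores, ethanol followed by boiling nearly abolishes their germination in buffered sugar.

That loss may well occur here, but it misleads only when the answer depends on the sugar response. This question concerns survival, and every colony on rich agar demonstrates a survivor. Conclude that the stock contains spores that withstand 30 minutes of boiling, and report the plate counts normally, with no change to the preparation.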